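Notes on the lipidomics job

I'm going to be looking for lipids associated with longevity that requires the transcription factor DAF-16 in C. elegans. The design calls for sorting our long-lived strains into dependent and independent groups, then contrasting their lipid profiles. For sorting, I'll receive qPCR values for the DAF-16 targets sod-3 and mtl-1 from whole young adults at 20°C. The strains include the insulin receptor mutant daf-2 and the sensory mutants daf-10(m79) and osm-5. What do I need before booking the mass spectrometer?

Each qPCR value comes from grinding up whole animals of one age and measuring one transcript in the mixture. It tells me about abundance, whereas my groups are defined by what happens to lifespan without DAF-16.

For daf-10(m79) at 20°C, those disagree. Neither transcript rises in whole young adults, but most of the extra life needs DAF-16. I would put a largely dependent strain in the independent group, and any lipid it shares with daf-2 would then look unrelated to DAF-16. I could throw away my best candidates. I can't assume that osm-5 has flat reporters too, but if it does, I could misfile it in the same way.

First, I'll make sure the qPCR uses matched age, temperature and food, several reference genes and at least three biological replicates. Both genes should rise in daf-2. If they don't, the assay gets fixed.

Second, and this matters most, I'll cross the null allele daf-16(mu86) into each strain I need to classify. I'll compare the mutant's proportional lifespan gain over wild type with the double's gain over the null. A gain that disappears is wholly dependent, one that shrinks is partly dependent, and one that holds is independent. My group names will say "requires DAF-16", since this doesn't measure activation.

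Third, if I want a transcript for checking harvests, I'll have to validate it in each mutant's four strains. I'd try the repressed targets dod-24 and T24B8.5 first, because both drop in daf-10 and osm-5, though DAF-16's part in that drop is unproven. Induced targets such as sodh-1 get scored apart. I'll keep a gene only if a two-way ANOVA on reference-normalized cycle thresholds shows an interaction, with a smaller change in the null background. Otherwise I'll look at the nuclear receptor DAF-12 and immune signalling.

I'll order the null strain today and book the instrument once the lifespans have fixed the groups.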